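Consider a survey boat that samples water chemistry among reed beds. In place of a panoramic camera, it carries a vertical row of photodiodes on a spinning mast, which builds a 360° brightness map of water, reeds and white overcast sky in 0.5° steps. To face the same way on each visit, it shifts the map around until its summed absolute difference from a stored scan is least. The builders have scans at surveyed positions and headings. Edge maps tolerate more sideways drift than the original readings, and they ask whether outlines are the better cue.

A scanning mast produces the same kind of array as a camera, and it inherits the same weakness. White cloud against dark reeds gives very large differences. These probably pull the match towards the outlines of the closest reeds, whose bearings change fastest as the boat drifts. An edge detector returns zero for featureless cloud, so it may be winning merely because it discards that brightness.

The decisive control is to give the intensity readings the same advantage. Treat each scan as a greyscale image, pick a threshold from its histogram, and check that the selected region is sky. Exclude bright water from the mask. Write zeros into the sky of both reference and current scans, and leave the remaining readings untouched. Verify that the skyline now has less contrast, since zero is only a convenient choice. Make these scans the principal baseline, and show the originals too. This change alone can bring intensities level with edges.

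Next, compare all candidates at 0.5, 1, 2 and 4° per sample. If wavelets are included, use the magnitudes of first-level vertical Haar details, adding horizontal details on the coarse grids. Expect their benefit mainly on the finest grid, since blurring erases the distant texture they favour.

For each candidate, report the lateral drift at which 10% of stations give headings more than 22.5° wrong, and see whether other cutoffs preserve the ranking. Repeat with pitch and roll of 5° and 10°, then with an object blocking part of the view. Rocking deserves attention because coarse edge maps can lose most of their range under slight pitch.

If edges beat only the original scans, the builders have no grounds to call outlines the better cue. Evidence for the rankings is narrow and does not extend to reeds over water, so they must be measured afresh.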